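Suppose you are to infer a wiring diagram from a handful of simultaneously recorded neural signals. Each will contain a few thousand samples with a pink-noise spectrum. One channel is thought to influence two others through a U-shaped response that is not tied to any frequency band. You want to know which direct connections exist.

**What should you run, and why?**

Use partial mutual information on mixed embedding (PMIME), with nearest-neighbour estimates and a lag limit of 5 samples, raised for longer delays. Read nonzero scores as connections. Compare with partial directed coherence (PDC), using 100 phase-shuffled surrogates and p < 0.05. PDC alone is risky: given two quadratic outputs from one driver in a five-channel simulation, it adds many false connections, while PMIME is largely right.

**What causes the errors, and does that affect your choice?**

Other channels might serve as proxies for nonlinear inputs, or skewed channels of unequal variance might distort the test. Both ideas are unconfirmed, and the choice rests on performance either way.

**How do you decide what to report?**

Outcomes vary by laboratory, so count errors in about 100 data-matched simulations, with and without quadratic links. Retain PDC for linear connections if it seldom adds false ones. Otherwise, see whether standardisation plus iterative amplitude-adjusted surrogates suppresses them while sparing true links. If not, report PMIME's diagram, or an unresolved network if PMIME also fails.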